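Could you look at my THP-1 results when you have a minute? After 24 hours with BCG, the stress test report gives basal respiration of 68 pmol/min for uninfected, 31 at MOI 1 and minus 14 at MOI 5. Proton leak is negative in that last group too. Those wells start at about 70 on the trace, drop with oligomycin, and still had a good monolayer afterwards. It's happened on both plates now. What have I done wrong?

Probably nothing at the bench. The report subtracts the rate after rotenone/antimycin A, so a start of 70 and a basal of minus 14 mean those wells finish at about 84. That also makes the leak negative. The oligomycin drop suggests your mitochondria are working.

1. My best bet is the injection sequence. In heavily infected macrophages, FCCP followed by rotenone/antimycin A can raise non-mitochondrial oxygen consumption, so too much gets subtracted. An oxidative burst is likely but unproven. See whether a NOX2 inhibitor such as GSK2795039 removes it.
2. BCG respires too, though probably far too little to explain 84. Wash off extracellular bacteria thoroughly, declump the inoculum and check its count. Assay the final wash, spun onto coated wells, for carryover.
3. Port C may have underdelivered, though that fits the dose response poorly. Check that it emptied, use fresh inhibitors and scatter the groups across the plate.

Next time, split every group, including uninfected, into two sets of about six wells. Give one the usual sequence and the other vehicle instead of FCCP. Average the minimum OCR after rotenone/antimycin A across each group's FCCP-free wells. Subtract that from the last baseline reading for basal, and from the oligomycin minimum for leak. Both should turn positive, though infection may still lower them.

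From your existing plates, report total baseline and oligomycin-sensitive OCR, and don't zero or discard the negative wells. Don't trust the calculated basal, leak or maximal values at MOI 1 either. Maximal stays uncertain on the repeat, so calculate it with both backgrounds and see whether your conclusion changes.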